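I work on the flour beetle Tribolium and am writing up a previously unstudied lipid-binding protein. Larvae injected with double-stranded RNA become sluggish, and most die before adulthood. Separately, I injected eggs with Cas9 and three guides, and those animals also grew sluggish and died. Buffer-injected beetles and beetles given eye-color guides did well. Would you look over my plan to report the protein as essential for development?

Breed beetles with inherited null alleles and see whether they die too. Sluggishness and death can follow many insults, so RNA injection and mosaic editing could agree through different side effects. Healthy eye-color controls cannot show that your own guides are specific. This concern comes from limited work in flies, and the nulls will tell you whether it applies here.

Lower the injection dose if necessary to obtain fertile founders, then outcross them. Sequence two independent frameshifting deletions of essential coding sequence, checking for overlapping genes. Cross the heterozygotes under your original conditions, sieve out motionless animals as well as active ones, and genotype them. A quarter should carry both alleles if loss is harmless.

If that class dies, claim a requirement, ideally with rescue. If it is healthy, give each reagent and its control injection to nulls and wild types. Compare the survival odds ratios, with confidence intervals. Compensation predicts protected nulls, while continued killing indicates an artifact of that reagent.

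Meanwhile, write that the injections were lethal and essentiality is unconfirmed.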